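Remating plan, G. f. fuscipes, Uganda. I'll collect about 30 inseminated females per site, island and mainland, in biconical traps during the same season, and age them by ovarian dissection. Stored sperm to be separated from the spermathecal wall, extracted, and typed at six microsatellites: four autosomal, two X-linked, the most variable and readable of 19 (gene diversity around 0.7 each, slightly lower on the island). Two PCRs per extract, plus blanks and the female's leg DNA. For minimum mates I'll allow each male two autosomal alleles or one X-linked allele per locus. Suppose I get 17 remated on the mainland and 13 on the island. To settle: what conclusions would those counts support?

We have 57% on the mainland and 43% on the island, so let's ask whether we are measuring both with the same ruler.

Island males share alleles slightly more often, which makes a second mate easier to miss. At a gene diversity of 0.7, two unrelated males match at an X-linked locus about 30% of the time, and show no more than two alleles at an autosomal locus roughly 40% of the time. To hide, the second male must do this at all six loci, which happens roughly 0.2% of the time if they are independent. Even at a diversity of 0.6, we miss only about 1–2%. That error does not quite cancel, but it costs less than one female, whereas explaining a gap of four would require missing nearly a quarter of the island's rematers.

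A second male who contributes little sperm could also drop out of the PCR. That makes both counts minima, although identical handling gives us no particular reason to expect a large difference between sites. The leg genotypes let us recognise maternal carryover.

Next we consider the females themselves. Older flies have had more opportunity to remate, and the same traps in the same season need not catch the same age mix. A marked age difference could account for a few females, so we should compare the ovarian age distributions before interpreting the gap.

The counts support common remating at both sites, with sperm from at least two males in about 57% of mainland females (95% interval roughly 39–73%) and 43% of island females (roughly 27–61%). They do not establish that island females remate less. The difference is 13 percentage points, with an interval of roughly −12 to +38 and a Fisher's exact p of about 0.4. Nor do they establish equal rates, since resolving a gap this size would take roughly 200 females per site.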